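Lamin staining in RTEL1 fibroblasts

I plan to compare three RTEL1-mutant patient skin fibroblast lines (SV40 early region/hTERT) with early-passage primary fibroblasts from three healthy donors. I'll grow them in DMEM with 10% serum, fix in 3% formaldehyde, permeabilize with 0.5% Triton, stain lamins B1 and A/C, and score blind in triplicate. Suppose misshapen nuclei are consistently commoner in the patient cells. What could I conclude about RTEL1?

Let's put the two groups side by side. One has RTEL1 mutations, SV40 early region, added telomerase and the extended culture needed to establish a line. The other has none of these. Every patient line differs from every control in all these ways, so consistency across three donors cannot tell us which difference matters.

Could immortalization alone be enough? SV40 large T disables p53 and Rb, allowing cells to keep dividing despite damage and faulty mitoses. Such fibroblasts commonly become tetraploid or aneuploid and develop enlarged or lobed nuclei and micronuclei. Telomerase limits telomere-driven crisis, but it does not restore those checkpoints. Meanwhile, early-passage primary fibroblasts usually have smooth oval nuclei, giving us a particularly low baseline. We only need immortalization to raise the abnormal fraction noticeably, and it could easily produce the whole difference. We would expect this result even if RTEL1 had no effect.

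Would the two lamin stains help us separate the causes? They would describe the deformities, but blebs and local lamin B1 gaps are not specific to RTEL1 loss, and lamin B1 abundance itself varies with proliferation and senescence. RTEL1 deficiency could certainly contribute through replication stress or telomere bridges, but those would give overlapping appearances.

We could conclude only that these immortalized patient lines have more misshapen nuclei than primary healthy fibroblasts. We could not assign that to RTEL1. We should compare them with healthy fibroblasts immortalized by the same SV40 early region and hTERT procedure at similar population doublings, or compare primary cells from both groups at matched early passage. Correcting the mutation, or restoring near-normal wild-type RTEL1 expression against an empty-vector control, would then test causation within each patient line. An excess over matched controls that falls with rescue would implicate RTEL1.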